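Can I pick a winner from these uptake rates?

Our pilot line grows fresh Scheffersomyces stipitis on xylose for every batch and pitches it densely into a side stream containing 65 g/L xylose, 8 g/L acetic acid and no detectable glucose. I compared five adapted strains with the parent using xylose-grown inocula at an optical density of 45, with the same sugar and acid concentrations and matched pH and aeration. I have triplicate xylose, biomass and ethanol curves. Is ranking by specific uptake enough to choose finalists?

Yes, rank them from the data you have. Growing inocula on xylose can mislead when production cells consume glucose first and then have to induce xylose metabolism under acid stress. The screen then skips a step at which strains may differ. Your production cells are grown on xylose and enter a stream without glucose, so they never make that transition. Your assay already measures the capacity you need.

For each flask, calculate q = decrease in xylose concentration / (elapsed time × mean biomass concentration). Use the same interval throughout, beginning at pitching and finishing before the fastest flask has used all its xylose. Average the replicates, express each strain relative to the parent, and report the uncertainty so that you do not choose between near ties on noise. Check ethanol yield too, since rapid uptake is useful only if it gives you product.

Take the best two or three into the actual side stream and compare volumetric as well as specific rates. A strain that is quick per cell can still grow poorly there.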